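This method is for detecting RNA and classifying cells by spot counts with split-initiator hybridization chain reaction (HCR) in formalin-fixed, paraffin-embedded (FFPE) tissue. Overnight amplification with the standard 60 nM of each hairpin can produce nonspecific signal, pushing counts upward by an amount you need to measure in your tissue. A tenfold dilution can reduce that signal while preserving detection.

One possibility is that excess hairpins stick to tissue or polymerize without an initiator. Another is that stray probes trigger amplification, in which case dilution might dim true and false spots alike.

First, amplify adjacent known-positive sections overnight at 6 and 60 nM, with and without probes, and quench and image them identically. Include a section without hairpins to reveal autofluorescence and, if available, probed tissue lacking the target to reveal off-target signal. Look for true spots holding at 6 nM while false spots fall or stay low.

The first remedy to try is 6 nM, which you can run as follows.

1. For each slide, take 0.2 µL of each 3 µM hairpin stock. Heat the hairpins separately at 95 °C for 90 seconds, then cool them for 30 minutes at room temperature in darkness.
2. Meanwhile, equilibrate the probed, washed sections in amplification buffer for 30 minutes.
3. Pool the hairpins in 100 µL of amplification buffer per slide. Incubate under a coverslip for 12 to 16 hours at room temperature in darkness.
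4. Wash in 5× SSC with 0.1% Tween 20 for 5, 15, 15 and 5 minutes.

Autofluorescence can persist even with dilute hairpins and a quencher, notably in the green channel. One way to handle it is to exclude cells that are bright in a dye-free channel.

At 6 nM, HCR specifically detects viral RNA in cultured human cells and quenched human FFPE lung and placenta. In lung, spot counts of highly expressed markers separate the two alveolar epithelial cell types with almost no overlap. For rare transcripts, or unquenched, frozen or thick tissue, run the comparison before committing valuable samples. Validate absolute molecule counts independently.

The standard 60 nM remains appropriate when its controls are clean and dilution loses true spots. If neither concentration works well, try 20 nM or a shorter incubation at 60 nM. By default, run the comparison and adopt 6 nM overnight if it preserves true spots with low background.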